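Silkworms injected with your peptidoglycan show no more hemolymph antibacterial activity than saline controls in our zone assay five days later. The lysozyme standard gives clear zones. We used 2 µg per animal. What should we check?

My best bet is that you are sampling too late. Antibacterial activity in silkworm hemolymph usually appears within 6 to 12 hours, peaks around one to two days and then declines. Repeat with early fifth instars, bleeding separate groups at 12, 24 and 48 hours. Include saline controls and a group given about a million heat-killed E. coli as a positive control.

That comparison will tell you where to look next:

- If the killed bacteria also give nothing, suspect the assay. Lysozyme zones, particularly on Micrococcus, do not show that it detects induced peptides such as cecropins. Use a thin layer of 1% agarose seeded with about 100,000 log-phase E. coli per mL, with cecropin as the standard.
- If the bacteria work but peptidoglycan does not, check delivery and dose. Insoluble peptidoglycan settles, so sonicate it and mix before each injection. Your 2 µg is reasonable, but compare it with 10 and 20 µg.
- If higher doses also fail, check the source organism on the label. DAP-type peptidoglycan, from E. coli or Bacillus, generally induces these peptides better than the lysine type.

Bleed into chilled tubes containing a few crystals of phenylthiourea, spin out the cells and test the plasma undiluted, since melanization can reduce activity.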